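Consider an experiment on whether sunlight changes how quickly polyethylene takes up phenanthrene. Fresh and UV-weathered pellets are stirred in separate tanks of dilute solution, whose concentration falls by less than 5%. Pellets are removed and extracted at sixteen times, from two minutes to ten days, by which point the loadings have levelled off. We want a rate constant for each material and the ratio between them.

Uptake is unusually fast while diffusion layers form inside the polymer. The familiar curve q = qe[1 − exp(−kt)] accommodates this burst by inflating k, sometimes about tenfold, while still looking convincing. Because the inflation differs between materials, even their ranking can reverse.

First fit loading q against time with a free intercept:

q = qe − (qe − q0)exp(−kt)

Here qe is the plateau and q0 represents the burst. Leave out (0,0), although the pellets began clean, since that point restores much of the bias.

Use these estimates to start a numerical fit, integrating from q(0) = 0:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Keep all parameters positive, and try several relaxation times τ with initial rate r0 ≈ q0/τ. Take the ratio of k values from this model if it consistently removes patterns in the early residuals. If the models cannot be distinguished, report the range. Independent validation is limited, and a closer fit alone does not establish the mechanism.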